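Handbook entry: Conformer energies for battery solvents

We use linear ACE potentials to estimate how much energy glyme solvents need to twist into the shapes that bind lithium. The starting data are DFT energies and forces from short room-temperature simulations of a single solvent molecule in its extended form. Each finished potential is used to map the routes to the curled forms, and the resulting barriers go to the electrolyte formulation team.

The curling routes cross geometries absent from training, where the energy reference shapes the predicted surface.

1. Compute ground-spin-state isolated-atom energies E0(Z) with the training settings, so that the energies are comparable.
2. Lock the one-body terms to them, and fit forces with E − ΣN_Z E0(Z), where N_Z counts atoms of element Z. This enforces a deep binding well.
3. Disable centering and intercepts. Centering slightly improves test errors but erases that depth, so barriers can become spurious drops.
4. Recalculate one route with DFT, because this benefit has not been widely tested.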